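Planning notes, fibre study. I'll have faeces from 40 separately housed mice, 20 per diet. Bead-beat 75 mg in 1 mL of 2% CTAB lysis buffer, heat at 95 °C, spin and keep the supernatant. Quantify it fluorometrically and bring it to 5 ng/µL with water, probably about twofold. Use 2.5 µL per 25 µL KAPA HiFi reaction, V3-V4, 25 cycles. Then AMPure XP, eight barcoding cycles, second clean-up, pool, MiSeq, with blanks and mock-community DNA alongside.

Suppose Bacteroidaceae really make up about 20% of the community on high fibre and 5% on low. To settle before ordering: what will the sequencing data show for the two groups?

A fourfold difference would ordinarily be easy to see by 16S sequencing, provided the samples amplify. Faeces contain bile salts and polysaccharides that inhibit polymerases, and extraction normally removes most of them. Here, however, the procedure stops at a cleared lysate. There is no chloroform extraction, precipitation, column or bead purification before the first PCR, so soluble inhibitors remain.

The lysis buffer is the larger and more predictable problem. A twofold dilution followed by tenfold dilution into the reaction takes 2% CTAB to about 0.1%. CTAB is a cationic detergent that denatures proteins and complexes DNA as the salt concentration falls, and it inhibits PCR at roughly 0.01% or less. Some will be lost with the faecal solids, but around nine-tenths would have to disappear just to approach that level. A typical CTAB recipe would also contribute roughly 70 mM NaCl and 1 mM EDTA to the reaction. Bringing every sample to 5 ng/µL does not make it equivalent to clean DNA, and the fluorometric reading is itself doubtful because the standards contain no detergent.

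Treating both diets alike cannot cancel an effect that prevents amplification. The controls could also be falsely reassuring: purified mock DNA never meets the CTAB and should amplify well, while the blanks will be empty whether clean or inhibited. The AMPure step comes after the reaction that fails.

The likeliest result is little or no amplicon from either group, giving failed libraries or sparse, unreliable reads instead of 20% versus 5% Bacteroidaceae. The order should include a faecal DNA purification kit with inhibitor removal, or reagents for chloroform extraction, precipitation and washing, to be used before quantification. A few purified extracts should then be tested alone and spiked with mock DNA. Once they amplify, the enrichment on high fibre should be clear, with the exact percentages subject to ordinary extraction, primer and copy-number biases.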